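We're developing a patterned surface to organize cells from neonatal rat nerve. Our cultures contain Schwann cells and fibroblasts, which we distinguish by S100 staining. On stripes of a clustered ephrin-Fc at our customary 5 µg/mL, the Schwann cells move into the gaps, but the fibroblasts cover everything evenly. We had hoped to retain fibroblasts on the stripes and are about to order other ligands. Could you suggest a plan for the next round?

Give this ligand a test at 25 µg/mL or more before replacing it. Schwann cell avoidance shows that the protein is active, but retaining another cell type may require a heavier coating.

First, split one preparation across 5 and 25 µg/mL stripes, adding a higher concentration if supplies permit. Record the clustering antibody used, which need not scale proportionally. For every condition, make control stripes with the same antibody level and equimolar Fc.

Next, count cell bodies per unit area for each cell type. Divide the on-stripe density by the on-stripe plus off-stripe densities. A useful surface puts fibroblasts above one half and Schwann cells below it, with neither favoring control stripes.

Finally, follow up according to the fibroblasts' behavior. If they remain uniform, look for a difference in downstream signaling on and off stripes, which would argue for increasing the coating again. If they become enriched, track them live, because adhesion, attraction or local proliferation could mimic stopping.

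Fivefold is a starting point borrowed from sparse evidence in neurons, so this comparison must establish whether it helps your cells.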